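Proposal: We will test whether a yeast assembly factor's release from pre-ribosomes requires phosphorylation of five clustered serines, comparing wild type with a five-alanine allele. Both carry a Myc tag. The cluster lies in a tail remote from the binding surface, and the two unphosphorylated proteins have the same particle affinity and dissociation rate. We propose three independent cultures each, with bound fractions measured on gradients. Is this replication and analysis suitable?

Review: Replication helps only if a single, maximally altered construct can answer the question. Large changes sometimes free an activity, as when deleting a talin binding domain increases partner recovery, possibly by opening the protein. With serine clusters, full substitution can conceal a release defect that subsets expose, probably because the extra alanines weaken attachment.

That escape requires the mutant to come off more readily than unphosphorylated wild type. Yours has the same affinity and dissociation rate, as fits the tail's position, so if these phosphates are needed for release, it should stay bound.

Three cultures each is a reasonable design. Process the strains in pairs, express particle-bound signal as a fraction of the total, and report the paired differences with their uncertainty. Proceed with the five-alanine allele as your only mutant.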